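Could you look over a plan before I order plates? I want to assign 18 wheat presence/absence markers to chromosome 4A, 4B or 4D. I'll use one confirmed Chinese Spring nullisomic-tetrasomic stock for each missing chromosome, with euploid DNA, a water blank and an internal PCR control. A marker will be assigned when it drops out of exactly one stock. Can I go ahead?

You are treating each reference stock as empty of something, so it is fair to ask whether leftovers could supply a misleading signal. They can in terminal deletion mapping. Line 4AL-13 has a small distal piece attached to its shortened chromosome, and markers there seem proximal unless you notice their absence from lines with more distal breaks.

For that to happen, the stock needs a broken chromosome whose supposedly discarded end has partly survived, and you need to be reading retention as a position relative to the break. Your stocks lack whole chromosomes, lost through segregation. There is no deletion breakpoint to interpret and no fraction length to trust.

Go ahead as written. Check that the euploid and internal controls amplify and the blank stays clear, then assign each marker to the chromosome whose absence removes its band.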